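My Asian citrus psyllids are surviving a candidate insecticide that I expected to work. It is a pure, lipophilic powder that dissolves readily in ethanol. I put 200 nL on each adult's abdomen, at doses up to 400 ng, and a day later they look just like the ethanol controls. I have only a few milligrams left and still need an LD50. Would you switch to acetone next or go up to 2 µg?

I would first repeat your present doses with 0.01% Tween-80 in the ethanol. A clear solution does not guarantee delivery into a waxy insect, and leaving out surfactant can hide a tenfold or greater difference in potency.

Make 100 µL of Tween-80 up to 10 mL with absolute ethanol, then dilute that 1:100 in ethanol. Use this vehicle to prepare 2 mg/mL compound, giving 400 ng per droplet, and for four successive threefold dilutions. Run the same doses in plain ethanol, and give each series its own vehicle control.

Treat about ten chilled adults per dose in each of three cohorts. At 24 hours, check that fewer than 10% of controls have died. Correct the treated proportion dead (T) for the control proportion (C) using (T − C)/(1 − C), fit the curve, and report the LD50 with its vehicle.

The benefit is documented for very few compounds, so let your paired series decide. If only the Tween series kills, formulation was the obstacle. If both fail, acetone or a larger dose becomes reasonable.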